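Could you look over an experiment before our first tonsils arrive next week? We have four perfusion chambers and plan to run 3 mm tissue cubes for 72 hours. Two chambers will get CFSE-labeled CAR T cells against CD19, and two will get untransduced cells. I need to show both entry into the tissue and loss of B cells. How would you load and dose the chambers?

Most people would sandwich the cubes between collagen sponges, but tonsil mounted that way sheds lymphocytes and loses viability. Encase each chamber's four cubes in 300 µL of 0.5% agarose at 40 °C instead, and start perfusion once it gels.

A day later, dose the circulating medium with one T cell per resident B cell, leaving the gel alone. Although agarose looks too fine-pored on paper, sparse entry occurs and is enough for measurable depletion. After two more days, compare live B cells between arms and verify entry in sections.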